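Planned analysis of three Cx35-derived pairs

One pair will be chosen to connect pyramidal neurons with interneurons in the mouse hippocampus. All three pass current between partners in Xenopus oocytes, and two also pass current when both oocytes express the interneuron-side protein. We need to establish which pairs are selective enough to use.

All three remain eligible, since a connexin that self-couples in frog oocytes may not do so detectably in mammals. Support for this is limited, so each must earn its place. We will check surface expression and docking in HEK293FT cells, then record about ten Cx43/Cx45 knockout cell pairs per combination. Those recordings will govern the choice. Partners must conduct, while each protein against itself must match untransfected controls closely enough to rule out disruptive leakage. Persistent unwanted coupling means redesign. Mice expressing one variant in both populations will provide the final check.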